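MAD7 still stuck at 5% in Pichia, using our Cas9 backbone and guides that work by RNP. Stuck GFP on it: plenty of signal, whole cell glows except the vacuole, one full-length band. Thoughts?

My best bet is poor nuclear import. A glow throughout the cell means MAD7 isn't concentrating in the nucleus, and the single full-length band argues against free GFP or degradation. Your backbone probably supplies a C-terminal SV40 NLS, which works for Cas9 in Pichia but often poorly for MAD7.

1. Fix the NLS first. Sequence both ends of the untagged construct, since the signal may have left with the swap. Put one NLS from Pichia's own Set7 protein at the C terminus in place of SV40, which can raise editing tenfold or more. Don't count on extra NLS copies or stronger expression, as excess nuclease may be toxic. The gain depends on the coding sequence, so cross both signals with any MAD7 genes you have. Human codons are the best start, while Pichia optimisation can reduce both editing and colony numbers.

2. Check the guide cassette too, because RNP success validates the spacers but not their expression. MAD7 needs its own direct repeat upstream of the spacer, with no Cas9 scaffold left over. If the backbone uses ribozymes, the hammerhead's first six bases must pair with the start of the repeat, rather than the spacer as in your Cas9 design. With a Pol III promoter, runs of T in the repeat or spacer can terminate transcription, so use Pol II with flanking ribozymes.

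3. Cutting may also be slow, as Cas12a-family enzymes tend to be less active at lower temperatures. Grow at 30 °C and give transformants another day or two in selective liquid medium before replating.

Set7 may not win in every construct, so next compare the current and Set7 versions with one proven guide, alongside your Cas9 positive control. Score 40 to 70 colonies each and record transformant yield. ADE2 makes scoring easy because knockouts turn red. Image GFP versions with a nuclear stain, but measure editing without GFP, since the tag can affect import and activity.

If editing rises, confirm at a second locus and you're done. If the signal turns nuclear but editing stays near 5%, rebuild the guide cassette, then try another human-codon gene. If it stays diffuse and editing stays low, change the NLS position or linker. Meanwhile, make urgent strains by co-delivering RNP with a selectable plasmid.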